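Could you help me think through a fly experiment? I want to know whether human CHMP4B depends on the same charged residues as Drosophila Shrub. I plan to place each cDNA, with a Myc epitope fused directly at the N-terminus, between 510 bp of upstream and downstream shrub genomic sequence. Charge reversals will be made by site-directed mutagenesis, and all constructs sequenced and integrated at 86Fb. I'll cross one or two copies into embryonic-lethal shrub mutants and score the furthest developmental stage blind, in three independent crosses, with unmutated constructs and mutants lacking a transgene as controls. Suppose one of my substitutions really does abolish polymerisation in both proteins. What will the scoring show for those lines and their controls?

My first thought is the tag, since the N-terminus of these proteins helps anchor them to membranes. Each mutant has an identically tagged control, but would that cancel the effect? It wouldn't if Myc abolished rescue, or weakened the protein enough to make a mild substitution lethal. However, Myc is small and lies outside the helical polymerisation interface, and the unmutated lines would expose a serious defect. A protein that cannot polymerise should also fail with or without a tag.

I also wonder whether human CHMP4B will be expressed as well as Shrub, or fit its fly partners as well. Shared flanks and a shared landing site don't guarantee that, so I would compare each mutant with its own parent at matched copy number. Given their conservation, weaker rescue seems more plausible than none.

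I therefore expect both polymerisation-dead constructs to leave the shrub mutants dying as embryos, with one copy or two, like the controls without a transgene. Maternal Shrub will support their early development. Unmutated Shrub should rescue well beyond that, probably to adulthood, and unmutated CHMP4B should also rescue, although perhaps less completely or only fully with two copies. That pattern would show that both proteins need the corresponding residue to function in the fly.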